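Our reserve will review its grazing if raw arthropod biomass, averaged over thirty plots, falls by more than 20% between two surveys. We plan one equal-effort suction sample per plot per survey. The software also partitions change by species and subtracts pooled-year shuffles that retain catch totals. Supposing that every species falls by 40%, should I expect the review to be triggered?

Your software uses a correction that carries the real change within it, and anything judged after such a subtraction can look deceptively small. That will happen here. Shuffled catches will shrink along with the real ones, leaving an expected excess of zero. Measuring decline beyond noise in the species components would call for a baseline from random halves of each catch.

Your trigger, however, reads raw biomass, and no shuffled value enters that calculation. Expect a fall of about 40%, well past the threshold, so yes, expect a review. Add up the biomass in each sample, average over the thirty plots for each survey, and apply the 20% rule as written.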